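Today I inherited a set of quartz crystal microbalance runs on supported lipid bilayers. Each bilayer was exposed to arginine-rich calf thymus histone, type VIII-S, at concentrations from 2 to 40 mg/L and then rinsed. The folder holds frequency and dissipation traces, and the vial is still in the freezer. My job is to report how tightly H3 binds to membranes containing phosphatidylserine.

A quick fit would assign H3 an affinity that belongs to no single protein. This product is probably mostly H4 and H2 variants, with little H3, and the sensor responds to whatever sticks. I will present these runs as mixed core histones, giving mg/L and the lot, and measure the affinity afresh with recombinant H3. Because that composition comes from just one laboratory, I will check our vial by LC-MS/MS, backed by a quantitative immunoblot against purified standards in case the digest underrepresents H3.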